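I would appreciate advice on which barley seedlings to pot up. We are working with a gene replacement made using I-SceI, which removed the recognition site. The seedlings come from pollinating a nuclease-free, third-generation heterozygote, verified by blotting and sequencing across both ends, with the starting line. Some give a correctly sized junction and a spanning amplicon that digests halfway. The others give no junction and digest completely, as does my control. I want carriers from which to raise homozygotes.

Pot up the half-digesting seedlings with the correct junction. They are the heterozygotes you want.

That pattern can mislead in primary transformants, where a donor sharing the target's promoter may recombine and integrate elsewhere, or where altered leaf cells may not represent the germline. In that setting, fully resistant plants with a junction can be better bets. Your seedlings, however, descend from a parent whose replacement is already inherited and verified at the locus, and no nuclease remains to create new mosaics. Each received an intact site from the pollen, so half digestion is exactly what a carrier should show. The fully digested siblings are noncarriers.

Keep several healthy carriers and self them. A quarter of their offspring should be homozygous for the replacement. The chance of finding at least one among n offspring is 1 − 0.75^n, so twelve gives about 97%. Run the same assays with your digestion control, and save seed from offspring that have the junction and an entirely uncut spanning product of the expected size.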